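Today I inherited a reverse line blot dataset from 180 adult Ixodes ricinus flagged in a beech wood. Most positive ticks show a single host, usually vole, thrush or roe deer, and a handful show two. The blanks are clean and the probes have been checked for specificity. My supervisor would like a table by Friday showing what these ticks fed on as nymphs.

I cannot give the table that heading. These adults fed twice, and larval host DNA can outlast both molts, turning up about as often as nymphal host DNA. A lone vole band might be the older meal, with the newer one missed. I will label all detections "larval or nymphal meal, stage unresolved," whatever their intensity, and keep the double results as plausible pairs of meals. Support for this carryover is slim and varies by lab, so I will ask to test our blot on adults with known feeding histories. Naming nymphal hosts needs nymphs collected from animals.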